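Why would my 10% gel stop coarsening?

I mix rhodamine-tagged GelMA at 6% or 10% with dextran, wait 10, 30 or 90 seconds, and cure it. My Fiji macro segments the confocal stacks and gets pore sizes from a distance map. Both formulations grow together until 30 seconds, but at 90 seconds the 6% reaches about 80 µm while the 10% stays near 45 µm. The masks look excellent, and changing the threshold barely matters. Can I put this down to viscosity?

First scroll through the 90-second stacks for bright droplets inside the pores. Coarsening can trap GelMA there in just one formulation. Your mask rightly calls it matrix, but the distance map then mistakes it for a wall, and one central speck can halve a diameter.

If you find any, duplicate your masks, run 3D connected-component labelling, turn matrix islands completely surrounded by pore into pore, and remeasure every condition. This fix is not well tested, so also measure some pores by hand, straight across the droplets. If the gap closes, you have no slowdown to explain.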